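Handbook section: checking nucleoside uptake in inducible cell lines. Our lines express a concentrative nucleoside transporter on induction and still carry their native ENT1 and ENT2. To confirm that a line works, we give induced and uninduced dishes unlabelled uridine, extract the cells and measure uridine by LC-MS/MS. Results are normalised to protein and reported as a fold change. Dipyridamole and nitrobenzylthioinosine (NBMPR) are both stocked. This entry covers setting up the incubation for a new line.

1. Start with 50 nM NBMPR, which blocks ENT1 and tends to keep controls low. Dipyridamole also blocks ENT2, but can raise the control proportionally more than the induced signal, roughly halving the fold change.
2. Test that choice against no inhibitor and 5 µM dipyridamole, because experience with other lines may not transfer.
3. Give every condition its own substrate-free blanks. The instrument also detects the cells' own uridine, which blocked exits may trap. This explanation is untested, but a raised blank would support it.
4. Equilibrate in sodium-containing buffer for at least 20 minutes at 37 °C, then apply 10 µM uridine with the assigned inhibitor for 10 minutes.
5. Wash four times with ice-cold buffer to remove outside uridine, and lyse in methanol. Measure protein in parallel dishes.
6. Adopt the condition with the best induced/uninduced ratio, since the largest signal can accompany the poorest ratio. Leave blanks unsubtracted, as subtraction destabilises the small denominator.
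7. Repeat for each new substrate. With gemcitabine, which cells do not make, dipyridamole can be the best choice.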